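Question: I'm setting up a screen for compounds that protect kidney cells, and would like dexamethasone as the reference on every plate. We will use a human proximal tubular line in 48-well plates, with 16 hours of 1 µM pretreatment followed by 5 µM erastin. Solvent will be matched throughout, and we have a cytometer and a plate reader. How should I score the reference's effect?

Best answer: You are about to reduce a response that unfolds over many hours to one score. When a treatment has several consequences running at different speeds, the later ones can cancel or overturn the first, so the score depends on when you stop. Stem cell screens suffer from this: the strongest differentiation factors act within a day, but their cells are then outgrown, and a late harvest loses the best hits.

In your plates, it is death in the vehicle wells that does the overtaking. A late reading would conceal the steroid's early harm, and an early one would make your protective reference look broken.

Under these conditions, expect dexamethasone to increase death at 16 hours of erastin and decrease it at 24. It depletes glutathione, but receptor-dependent ferritin induction and lower labile iron apparently outweigh that later.

Before screening, hold pretreatment constant and sample from the first deaths until most controls are dead, including both those times. Count annexin V/7-AAD double-negative cells as viable, and divide the steroid group's viable fraction by the vehicle group's. Below one means sensitization, and above one means protection. Measure glutathione, ferritin and labile iron in both phases, including steroid-only wells. Then screen with one reading on each side of your crossover, and keep the two scores separate.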